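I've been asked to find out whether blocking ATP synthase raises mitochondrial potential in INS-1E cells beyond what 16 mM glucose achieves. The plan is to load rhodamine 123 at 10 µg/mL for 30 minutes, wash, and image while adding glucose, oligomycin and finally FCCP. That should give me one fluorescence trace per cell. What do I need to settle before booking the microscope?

What catches my eye is oligomycin at high glucose with a quenching dye load. In these cells, that dims the mitochondria, whose brightness the usual reading treats as constant. My whole-cell traces would fall and show a hyperpolarization that isn't there.

I need nuclear fluorescence, which follows cytosolic dye. I'll book the 60× objective, project the mitochondrial images over time by maximum intensity, and outline nuclear areas they never enter. I'll plot mitochondria separately to see the dimming. After confirming that the unfiltered, background-subtracted nuclear signal falls with glucose and rises with FCCP, I'll read oligomycin against vehicle there.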